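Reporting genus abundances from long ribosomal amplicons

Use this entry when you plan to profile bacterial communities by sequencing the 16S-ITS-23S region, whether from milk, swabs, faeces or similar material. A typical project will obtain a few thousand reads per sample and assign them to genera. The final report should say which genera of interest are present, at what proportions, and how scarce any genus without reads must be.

Zero reads out of N is usually taken to mean a share below about 3/N. However, these profiles can entirely miss an abundant genus that they detect in other samples, so neither depth nor positives elsewhere justify that limit. The dropout has limited, unreplicated support, and outcomes vary between laboratories. Check each workflow as follows.

1. Choose a mock community of known composition that contains your target taxa. This matters most, because recovering other organisms cannot vouch for yours.

2. Run it in duplicate through the whole workflow, from extraction to classification. A skipped stage goes untested.

3. Align the reads to the mock's known sequences before and after filtering, and inspect unassigned reads. This helps locate any loss. Failed amplification, misclassification, a poor library and filter settings are all possible causes, but none is proven.

4. Pass the workflow only if every member is near its expected level in both final profiles. A trace of a major member is not adequate recovery.

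5. If a genus is in the raw reads but lost later, fix the pipeline and check again. If it is absent from the raw reads, reprocessing cannot restore it. Confirm absences in samples with an independent assay that detects it in the mock.

6. Check overall composition and important absences by short-read V3–V4 16S sequencing of bead-beaten DNA, which recovers mock genera that long reads miss. Include blanks, because it picks up more background.

7. Use targeted qPCR when confirming a numerical ceiling, since the short-read assay has no established detection limit either.

8. Report according to the mock. After a pass, use depth-based limits for the strains it contains. After a failure, or for a target it lacks, write "not detected by this workflow" and give no ceiling until an independent assay supports one.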